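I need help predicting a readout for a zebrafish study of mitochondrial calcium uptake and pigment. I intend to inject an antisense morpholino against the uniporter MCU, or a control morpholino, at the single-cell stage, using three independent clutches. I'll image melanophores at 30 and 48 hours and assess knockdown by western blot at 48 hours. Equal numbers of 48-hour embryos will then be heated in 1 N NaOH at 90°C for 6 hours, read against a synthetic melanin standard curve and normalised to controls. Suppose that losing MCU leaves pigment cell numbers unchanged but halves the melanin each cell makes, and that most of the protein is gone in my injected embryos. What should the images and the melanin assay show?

You should see about the usual number of melanophores in their usual positions, but each should be paler, and the assay should give roughly half the control melanin. A value somewhat above half, say 50 to 70% as a rough guide, would fit a strong but incomplete knockdown.

At 30 hours, melanisation is still at an early stage, so control cells will be grey to black and the morphant cells faint. Some may be faint enough to miss, which could make the count look slightly low. By 48 hours they should be easier to count, with a normal pattern and lighter cell bodies and processes. Use identical illumination and exposure, and don't expect pixel intensity to change exactly twofold, because dark cells transmit very little light.

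Hot NaOH dissolves the pigment from the whole embryo. With equal embryo numbers and unchanged cell numbers, half the melanin per cell gives half the total. Residual MCU, background absorbance from tissue, and any eye pigment that is less affected would each pull the ratio towards one.

Morpholinos can also make embryos pale through toxicity or developmental delay, and a control morpholino does not exclude effects specific to one sequence. To change this prediction appreciably, though, yours would have to cause a substantial second defect, which would usually show up as small heads and eyes, cell death, oedema or delayed staging in the images you are already taking. Nothing you describe suggests that, and you have stipulated that MCU loss itself halves pigment production. Rescue or a mutant would be needed to establish that causal link in a paper, but the expected readout is the same.

Across the three clutches, then, expect a much weaker MCU band, normally patterned but lighter melanophores, and normalised melanin near or a little above 0.5.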